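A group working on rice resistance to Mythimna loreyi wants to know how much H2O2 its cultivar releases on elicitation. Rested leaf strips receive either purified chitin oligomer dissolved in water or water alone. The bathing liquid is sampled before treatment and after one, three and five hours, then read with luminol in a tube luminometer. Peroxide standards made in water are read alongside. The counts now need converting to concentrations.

Within the linear range, light is L = b + qkC, where b is background, k the standard slope, C the peroxide concentration, and q the light yield relative to water.

Crude caterpillar secretions push q well below one, which is why they need dialysis for leaf strip assays. These strips received only purified chitin, so that inhibitor is absent and the usual q = 1 applies.

Therefore C = (L − b)/k. Use the water standards directly, subtract each sample's starting concentration, and compare with the water controls at each time.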